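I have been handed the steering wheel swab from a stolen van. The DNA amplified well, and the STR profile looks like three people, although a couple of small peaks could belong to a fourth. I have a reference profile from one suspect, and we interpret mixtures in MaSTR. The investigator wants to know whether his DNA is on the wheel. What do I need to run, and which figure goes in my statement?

I should report the Overall LR, after confirming its definition in our version. For N unrelated contributors it is (1/N) × Σᵢ Πₗ LR(i,l), with the suspect in position i at locus l. Multiplying across loci and then averaging lets him be any contributor, provided he is the same one throughout. That answers the investigator, despite the "sub-sub-source" label.

The "sub-source" Simple LR is tempting, but it loses track of position and can run orders of magnitude higher for minor or equal donors. If I assume four people when there were three, I should expect it to exceed 1 even for someone who left no DNA. His Overall LR should then stay below or near 1.

I will run both counts, repeat each expecting agreement within about tenfold, and disclose any change of conclusion. Simply choosing three could exclude a real minor donor.

The evidence on overcounting is limited, so I also need both LRs for simulated non-contributors against our known mixtures, analysed at the true count and one either side.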